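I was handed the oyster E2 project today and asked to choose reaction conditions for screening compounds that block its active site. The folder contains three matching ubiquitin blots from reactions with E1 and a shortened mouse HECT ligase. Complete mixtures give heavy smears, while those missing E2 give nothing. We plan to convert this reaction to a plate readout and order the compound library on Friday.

My screen is useless unless this signal needs the E2's active site. Those empty lanes removed the whole protein, and truncated HUWE1, at least, can smear with an unchargeable E2 variant. Whether our ligase can is unknown.

Before ordering, I'll incubate the E2 with E1, ubiquitin and Mg-ATP and look on a nonreducing gel for an adduct that reduction destroys. Then I'll substitute an equal amount of folded, catalytic cysteine-to-alanine mutant in the full reaction. If charging works and the mutant loses the smear, I can proceed. Otherwise I need to rethink the assay.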